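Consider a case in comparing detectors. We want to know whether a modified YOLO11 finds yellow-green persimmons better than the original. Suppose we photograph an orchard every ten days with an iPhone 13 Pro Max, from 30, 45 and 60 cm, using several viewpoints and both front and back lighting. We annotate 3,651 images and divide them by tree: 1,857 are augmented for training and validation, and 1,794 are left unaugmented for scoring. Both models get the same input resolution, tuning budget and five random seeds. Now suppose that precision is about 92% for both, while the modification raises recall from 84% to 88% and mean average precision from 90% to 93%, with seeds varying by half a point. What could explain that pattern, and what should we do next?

A detector assigns confidence scores to candidate boxes, and we keep those above a threshold. Lowering that threshold finds more fruit, usually at the cost of precision. Here recall rises while precision holds, and mean average precision, which summarises performance across thresholds, rises too. The modified model is therefore separating fruit from background better. Gains of three to four points are well beyond the half-point variation between seeds, and missed fruit fall from 16% to 12%, a reduction of a quarter.

Could using one phone and one orchard have manufactured that advantage? The modification would need to exploit some shortcut in these photographs that the original misses. Yet both models learn from the same images, the test trees are separate, and distance, viewpoint, lighting and date all vary. Fruit and leaves also pass through the same camera in every frame, so its signature offers little help in placing a box. The margin might differ at another site, but that does not undermine the comparison we made.

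We conclude that the modification finds these persimmons better, plausibly by recovering fruit that are partly hidden, backlit or poorly distinguished from leaves. Next we should examine which fruit it gains, sorting them by occlusion, lighting and apparent size. We should then remove the architectural changes one at a time, keeping the same split, tuning budget and five seeds, to learn which of them produce the improvement.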